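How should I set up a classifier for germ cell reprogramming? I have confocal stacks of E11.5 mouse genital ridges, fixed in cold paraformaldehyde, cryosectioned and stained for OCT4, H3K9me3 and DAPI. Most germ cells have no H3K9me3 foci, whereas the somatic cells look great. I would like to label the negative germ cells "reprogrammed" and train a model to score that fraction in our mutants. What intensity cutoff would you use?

Restain before choosing a cutoff, or your model may learn to score sample preparation. At this age, ordinary fixation can leave germ cells looking negative although they retain H3K9me3 with some reduction. Somatic cells escape the problem, so normalising to them will not correct it.

It sounds backwards, but you need to fix more rather than reach for antigen retrieval. Thaw spare slides, wash in PBS, and apply 4% paraformaldehyde for 30 minutes at 37 °C. Rinse, block and stain as before. Run a neighbouring section with just ten minutes at room temperature and image both identically. If foci appear with the stronger treatment, your labels depended on fixation.

The support from sections is modest, so check with nuclear spreads too. Dissociate fresh ridges and let the cells dry slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2. Accept a negative class only if both preparations show one. Otherwise, compare genotypes by continuous intensity in whole nuclei and DAPI-dense regions. Do not substitute faint DAPI foci as your label, because germ cell pericentromeres simply cluster less.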